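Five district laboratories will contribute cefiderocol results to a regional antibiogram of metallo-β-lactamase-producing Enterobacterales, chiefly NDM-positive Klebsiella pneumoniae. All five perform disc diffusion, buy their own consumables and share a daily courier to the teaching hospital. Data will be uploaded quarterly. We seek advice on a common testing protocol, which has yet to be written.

Review: You will be pooling results from sites whose routine assay depends on locally bought materials. Pooling averages out random scatter, but it preserves any shared bias, and differences in supplies can pass for geography.

Here the bias to anticipate is excess resistance by cefiderocol disc, probably reflecting agar, disc brand and isolates near the breakpoint. The region could write off the drug unnecessarily.

The protocol should state that, in these organisms, even zones below the area of technical uncertainty can be falsely resistant. Let sites accept only susceptible zones outside that area. All other isolates should be marked pending and couriered for central microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, with ≤2 mg/L counted as susceptible, subject to current breakpoints. Budget for confirming most isolates, and close each quarter's figures only when the pending results are resolved.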